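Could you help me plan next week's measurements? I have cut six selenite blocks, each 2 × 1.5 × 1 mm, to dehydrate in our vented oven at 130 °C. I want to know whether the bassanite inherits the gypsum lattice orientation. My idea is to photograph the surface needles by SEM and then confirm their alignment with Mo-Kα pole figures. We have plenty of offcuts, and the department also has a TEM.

Put the offcuts to work, because the blocks alone will probably mislead you. Expect aligned needles outside and nearly featureless pole figures. At this thickness, water seems to collect internally despite the vent, dissolving gypsum and depositing bassanite in random directions. Micrometre grains let it escape.

First, grind unheated offcuts through a 35 µm sieve. Heat the powder uncovered beside the blocks for an hour. Divide each percentage mass loss by 15.7 to estimate conversion, and keep the products under dry nitrogen.

Next, disperse the powder in absolute ethanol onto carbon-coated grids and take quick electron diffraction patterns at several positions on several grains. If a porous grain that was once a single crystal gives one bassanite spot pattern, that supports inheritance. Index any rings appearing during exposure, since the beam can produce calcium oxide.

Finally, collect your pole figures as the large-size comparison. Size and technique will then differ together, so measure a thickness series on one instrument if you want to say where alignment is lost.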